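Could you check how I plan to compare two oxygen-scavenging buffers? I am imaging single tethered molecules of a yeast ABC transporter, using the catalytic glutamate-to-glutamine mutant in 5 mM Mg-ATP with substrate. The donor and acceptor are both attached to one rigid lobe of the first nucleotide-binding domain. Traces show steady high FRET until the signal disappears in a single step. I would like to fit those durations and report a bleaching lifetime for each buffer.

Your plan is sound. Timing high FRET in this kind of mutant goes wrong when the dyes span the two nucleotide-binding domains. The mutant may reopen as readily as wild type, so openings get counted as bleaching, and a persistently closed control then has to be established by measuring occupancy and dwells. Your dyes share one rigid lobe, so their separation is the same whether the transporter is open or closed. You have no need to compare traps or add a vanadate sample.

Record both buffers with the same laser power, frame time and temperature, using fresh fields. Select molecules with one donor and one acceptor, and time each from the start of illumination until either dye is permanently lost. Treat molecules that survive to the end of the movie as censored.

For a single-exponential decay, the pair's lifetime is the total observed time, including censored traces, divided by the number of bleaching events. Check that shape against the survival curve, repeat with independently prepared chambers, and choose the buffer giving longer survival with acceptable brightness and blinking.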